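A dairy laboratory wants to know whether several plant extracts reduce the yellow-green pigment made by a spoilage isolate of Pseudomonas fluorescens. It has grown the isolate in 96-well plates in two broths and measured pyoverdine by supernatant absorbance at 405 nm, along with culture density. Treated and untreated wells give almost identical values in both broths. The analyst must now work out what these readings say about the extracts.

Begin with what produces a reading. Absorbance A is approximately a background B plus a term proportional to culture density D and pigment accumulated per cell, q. Thus S = (A − B)/D estimates q, up to a constant.

Now take a deliberately simple model in which cells could make an amount p, but the vessel's oxygen supply imposes a ceiling c. Controls give q = min(p, c). If an extract leaves a fraction f of the cells' capacity, then

R = S(treated)/S(control) = min(fp, c)/min(p, c).

Whenever c lies below fp, R equals 1. An extract could halve capacity and remain invisible. More replicates only estimate that 1 more precisely, and another broth may meet a ceiling too. R reveals f only when c reaches p, so the informative experiment changes the vessel.

1. To raise c, use Erlenmeyer flasks at one-tenth fill and about 180 rpm, with one of the original broths.
2. Because R = 1 cannot rank the extracts, test them all at the highest screened dose that spares growth.
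3. To isolate the vessel, run parallel plates with identical inoculum, broth, solvent and temperature. Use growth curves to match sampling phases.
4. Because baselines differ, give each format solvent controls and at least three biological replicates.
5. Obtain B from extract-only blanks, then calculate S, R and a confidence interval for R in each format. Percent reduction is 100 × (1 − R).
6. Compare R and control S between formats. A limiting plate predicts lower control S.

Intervals excluding meaningful change in both vessels support no substantial effect under those conditions. Disagreement calls for reporting both and measuring dose responses where the effect appears. Plate data alone support only a claim about plates.

The ceiling is an illustration, and evidence for masking across species is sparse. Mixing, dispersal and binding to plastic could also matter. To test oxygen's role, vary the volume in identical flasks, ideally while measuring dissolved oxygen.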